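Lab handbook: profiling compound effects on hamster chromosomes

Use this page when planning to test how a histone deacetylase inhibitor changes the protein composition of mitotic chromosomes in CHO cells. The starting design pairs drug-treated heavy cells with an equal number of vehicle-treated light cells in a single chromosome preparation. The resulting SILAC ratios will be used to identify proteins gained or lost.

1. Inspect core histone ratios before normalizing. Shared preparation makes SMC2-depleted chicken DT40 chromosomes look almost half stripped of histones. Evidence is limited, and whether drugs or hamster cells do this is unknown.
2. If the histones shift together, repeat the comparison as below. In the chicken case, H4 rescaling alone fails to give interpretable results.
3. Time treatment to leave at least 80% mitotic cells, because nuclei contaminate the preparation.
4. Isolate each label separately and identically, pooling three preparations apiece. Combine equal DNA by PicoGreen, then process jointly. This is the key step, because it matches the material actually recovered.
5. Confirm comparable histones. If they differ, recheck the assay and consider a real drug effect before trusting H4.
6. Divide each drug/vehicle ratio by that of H4 to express it relative to chromatin. Require small changes to recur in independent pools, since handling errors are no longer shared.

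Retain the starting design when step 1 shows balance, and complete steps 2 to 6 when it shows a common shift.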